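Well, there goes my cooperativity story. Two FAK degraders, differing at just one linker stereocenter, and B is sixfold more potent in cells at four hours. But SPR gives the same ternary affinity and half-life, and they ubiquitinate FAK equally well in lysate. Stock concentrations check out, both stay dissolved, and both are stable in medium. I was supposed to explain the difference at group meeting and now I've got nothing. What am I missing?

You're most likely missing intracellular exposure. SPR and lysate both bypass the membrane, and one linker stereocenter can change how a degrader folds and hides its polar groups. B may simply reach a higher free concentration in the cytosol.

These are the possibilities, in the order I'd consider them:

- B enters faster. Run NanoBRET engagement for your ligase or FAK in live and permeabilized cells, reading at about 30 minutes, two hours and four hours. A gap that disappears on permeabilization points to access. If degradation potencies also converge by 24 hours, that favors an entry rate difference.
- A is pumped out more efficiently, since transporters can distinguish stereoisomers. Repeat the four-hour curves with about 1 µM elacridar, which inhibits P-gp and BCRP, alongside an inhibitor-only control. A selective gain for A implicates efflux.
- Less of A is free or intact. Stability in medium doesn't exclude stereoselective serum binding or cellular metabolism. Compare the pair briefly in low serum, and measure parent compound in washed cells by LC-MS.
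- The complexes behave differently in cells, where FAK has partners at focal adhesions, and equal total ubiquitination can conceal different sites or chains. Pursue this with cellular ternary complex and ubiquitination assays only if live-cell engagement matches.

I'd start with NanoBRET and put the elacridar and low-serum conditions into one degradation experiment. Without NanoBRET, LC-MS is a reasonable fallback. Dose the isomers separately and include cell-free and time-zero washes, remembering that equal total levels can hide different free levels. Also check that the lysate comparison included low concentrations and early times, since a saturated assay could mask sixfold.

You do have something for group meeting: "One stereocenter gives sixfold better cellular potency without a measurable change in ternary binding or lysate ubiquitination. Stock concentration, solubility and medium stability don't explain it, so I'm testing intracellular exposure next." If that holds, linker stereochemistry becomes a way to improve the series without adding molecular weight.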